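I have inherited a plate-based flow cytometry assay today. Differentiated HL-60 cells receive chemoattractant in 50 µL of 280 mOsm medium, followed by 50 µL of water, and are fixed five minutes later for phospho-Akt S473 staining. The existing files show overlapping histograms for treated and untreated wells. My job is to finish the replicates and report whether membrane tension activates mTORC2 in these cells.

Before replicating a negative result, I need evidence that tension changed. These wells end at 140 mOsm, which stimulated HL-60 cells can tolerate without a detectable rise in tether force. More wells would not fix an ineffective stimulus.

I will add 50, 100 or 150 µL of water to reach 140, about 93 or 70 mOsm, keeping chemoattractant constant. In parallel dishes, I will look for loss of leading edges, then borrow the AFM to measure the same cells before and five minutes after dilution. Only single tethers breaking within 15 seconds count. Apparent tension scales with force squared, so each cell's fold change is (F after/F before)², assuming unchanged bending rigidity.

The assay gets the smallest addition that reproducibly increases force, which may well be 150 µL. Any Akt response will also need confirmation without dilution, using 40% radial stretch and a pre-stretched control.

Other groups do not all see the same buffering, and small transient rises remain possible. I must check it under our plate conditions.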